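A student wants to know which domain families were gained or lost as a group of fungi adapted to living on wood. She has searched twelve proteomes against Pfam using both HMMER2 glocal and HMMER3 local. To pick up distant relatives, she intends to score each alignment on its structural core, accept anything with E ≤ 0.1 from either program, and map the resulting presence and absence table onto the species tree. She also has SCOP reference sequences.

**1. Why might her tree show gains that never happened?**

A false assignment in one species can look like a gain, and 0.1 is generous enough to admit half or more of reported wrong-superfamily hits. One might expect HMMER2 to be the leakier program, since rescoring removes its forced loop penalties. In fact HMMER3's wrong hits look more significant, probably partly because they were already selected as high-scoring fragments. Each program needs its own cutoff, with HMMER3's roughly 100 to 1,000 times smaller.

**2. How should she build the table?**

First, she marks fold-critical model positions using DSSP. Where structures are missing, she combines conservation, predicted secondary structure, complexity and globularity, weighting each by its best true-positive rate minus false-positive rate on known structures. Models without such positions cannot be assessed this way.

Next, she maps each SCOP superfamily to all its models and searches its sequences against the whole library. Hits to other models are negatives. She splits each score into fold-critical and remnant sums, converting both to E-values with the model's calibration and her database size.

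The decisive step is to compute, separately for each program, FPR(t) = (reported negatives with fold-critical E ≤ t) / (all reported negatives), and choose t for her target rate. She repeats this for the fold-critical to remnant E-value ratio, where small values indicate core support.

Before applying these cutoffs to the fungi, she pairs same-model hits overlapping by at least 90%. Averaging (1 − FPR) × model coverage over both programs, with zero for a missing hit, discounts fragments.

**3. What should she check before interpreting the tree?**

Evidence for the gap's size is limited, so she tests errors and sensitivity on held-out superfamilies and inspects strong negatives for real structural similarity. She reports counts too, since FPR is not the fraction of accepted domains that are wrong. Changed versions, libraries, filters or reporting thresholds require recalibration.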